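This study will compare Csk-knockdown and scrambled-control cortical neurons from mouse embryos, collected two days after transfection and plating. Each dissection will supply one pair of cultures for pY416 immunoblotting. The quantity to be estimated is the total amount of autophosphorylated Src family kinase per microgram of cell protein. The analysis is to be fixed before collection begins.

Whole lysates will be used. They miss the increased surface-associated share of pY416 after Csk knockdown, which matters when asking whether the kinases are affected at all. Our endpoint is the total amount, however, and a surface pull-down would recover only part of it. We will confirm Csk depletion, load equal protein from each pair on one membrane, and normalize unsaturated pY416 bands to a total-protein stain. Treating each dissection as one replicate, we will report the knockdown-to-control fold change in total autophosphorylated kinase with its confidence interval.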